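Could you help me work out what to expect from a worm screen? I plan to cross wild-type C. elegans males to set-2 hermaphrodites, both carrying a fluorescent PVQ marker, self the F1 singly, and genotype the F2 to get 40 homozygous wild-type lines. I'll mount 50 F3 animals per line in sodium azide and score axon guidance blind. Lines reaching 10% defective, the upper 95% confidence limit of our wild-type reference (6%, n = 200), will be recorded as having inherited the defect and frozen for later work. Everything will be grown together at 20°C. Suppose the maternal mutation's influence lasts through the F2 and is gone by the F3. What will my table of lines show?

Your 10% cutoff describes uncertainty in a mean from 200 worms, but you are applying it to samples of 50, which scatter much more. At a true rate of 6%, a line averages three defective animals and has about an 18% chance of showing five or more.

So even with the maternal influence gone, expect roughly seven of your 40 lines to be recorded as inheriting the defect. Most lines will read 2–10%, a few 12–14%, and the overall mean about 6%. The frozen lines would be chance picks that average 6% on rescoring.

Compare the whole distribution with concurrent wild-type lines scored identically, and retest high lines on fresh animals before calling anything inherited.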